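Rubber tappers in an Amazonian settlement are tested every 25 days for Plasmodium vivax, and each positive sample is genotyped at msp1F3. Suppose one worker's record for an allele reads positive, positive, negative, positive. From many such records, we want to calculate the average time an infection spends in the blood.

Treat the fitted mean as a probable floor. To see why, let detection probability be q. One 100-day infection spanning those visits yields this record with probability q³(1−q). Three 15-day episodes, linked by same-allele relapses and covering only the positives, yield it with probability q³. Fitted rates and priors must arbitrate, and they tend to favor fragments, shortening both duration and time to relapse. Because that tendency is no theorem, simulate means severalfold longer and refit with identical priors. Any that return your estimate remain plausible, even above its credible interval.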